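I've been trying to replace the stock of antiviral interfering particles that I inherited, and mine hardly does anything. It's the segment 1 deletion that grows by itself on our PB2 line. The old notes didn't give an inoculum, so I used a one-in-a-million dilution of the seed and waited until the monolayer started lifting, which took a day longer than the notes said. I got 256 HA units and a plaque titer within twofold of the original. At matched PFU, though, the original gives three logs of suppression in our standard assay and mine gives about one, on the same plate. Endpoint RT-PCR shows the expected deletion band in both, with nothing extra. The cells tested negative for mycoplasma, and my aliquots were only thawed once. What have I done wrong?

My best bet is that the one-in-a-million inoculum was too dilute, leaving many of your particles without the DI segment, with the late harvest a possible contributor. That was an understandable guess from those notes, and you've probably got the right construct. The cells supply PB2, so particles lacking that segment should still grow, plaque and hemagglutinate, but they have nothing to interfere with.

A very low input forces several rounds of growth from few founders, with little early coinfection. A particle missing the segment then yields progeny that also lack it, whereas coinfection would restore it. Low input can also lose additional defective genomes that the original may carry. Your endpoint PCR only shows that the expected deletion is present. It says little about how many particles carry it and nothing about segments you didn't amplify.

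The extra day at 37°C over dying cells can also inactivate particles and add debris, although your near-normal plaque titer makes this less likely as the whole explanation. The third possibility is that the original owes some activity to carried-over interferon, particularly if it's crude supernatant and your assay cells respond to it.

Go back to the earliest seed, rather than passaging your new stock, and titer it on the PB2 line. Infect small flasks at MOIs of 0.1, 0.01 and 0.001, plus your previous dilution, keeping cell density and trypsin constant. Sample each at about 24, 36, 48 and 72 hours, clarify, and freeze at minus 80°C. If you can only run one condition, I'd choose 0.01 and the harvest time in the notes. Test a few doses of each beside the original, and choose on protection per mL, since the highest input isn't necessarily best. If higher input restores activity, it was the inoculum, and if early samples from your old dilution work, it was timing.

Meanwhile, compare HA and junction-specific RT-qPCR copies per PFU in both stocks. A much higher ratio in the original means that matching PFU has been underdosing yours. Also divide DI copies by the mean of segments 5 and 8, using replicates because qPCR is noisy. If those two agree and your ratio is well below the original's, that supports segment loss, though only indirectly. If no condition works, pellet the original through sucrose to see whether its activity follows the particles, and sequence all segments of both stocks.

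Reserve several original aliquots now as your reference, and make a working seed bank once you have a condition that protects.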